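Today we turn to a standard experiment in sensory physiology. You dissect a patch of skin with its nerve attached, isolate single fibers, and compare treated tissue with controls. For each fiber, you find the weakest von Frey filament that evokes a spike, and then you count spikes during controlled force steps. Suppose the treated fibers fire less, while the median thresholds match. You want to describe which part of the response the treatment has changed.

It is tempting to say that gain fell and threshold was spared. But think about your ruler. Each filament is roughly 1.5 to 2.5 times as strong as the last, and every threshold gets rounded up to one of them. A fiber can need half again as much force and still receive the same score. Medians easily settle on one filament, and your hand adds noise. All of this favors finding no difference.

So measure threshold on a continuous scale. Set a feedback-controlled probe on the most sensitive point of the receptive field, and raise the force smoothly from 0 to 100 mN in 10 seconds. Adjust that range in pilot recordings, and slow down if fibers fire almost at once. After that, every group gets the same rate and tip.

The force measured at the first evoked spike is your threshold. That is the step to remember. For a linear ramp from zero, it is approximately the ramp rate multiplied by the spike latency, once you have subtracted the conduction delay from that latency. A silent fiber counts as above the maximum. Never pool these values with filament readings, since contact area and loading rate differ.

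Next, measure firing separately, using 10-second steps from 2 to 150 mN. For each fiber class, report the threshold ratio with its confidence interval, and say "preserved" only if the interval excludes a shift that would matter.

Then check yourself. If threshold rose, fewer fibers should answer the weakest steps. Replot firing against force minus each fiber's threshold. Curves that merge point to a threshold shift, while different slopes point to gain.

I have two cautions. Rapidly adapting fibers depend on velocity, so slow ramps may not suit them. Also, the case for ramps being more sensitive is indirect, and you can test it by applying both methods to the same fibers.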